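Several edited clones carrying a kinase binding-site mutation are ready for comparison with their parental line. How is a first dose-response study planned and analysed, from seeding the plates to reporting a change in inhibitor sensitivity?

Run every clone beside the parental line in a full dilution series, and report the fold change in IC50 across at least three independent experiments. Include an unedited sibling clone if available, to show how much cloning alone changes sensitivity.

- Pilot the seeding density so controls remain in exponential growth, typically 1,000 to 5,000 cells per well in 96-well plates. Fill edge wells with PBS to limit evaporation.
- The next day, add nine or ten threefold dilutions in triplicate, spanning the parental IC50 with extra room above it. Keep DMSO constant, ideally at 0.1%, and include vehicle and cell-free wells on each plate.
- Measure ATP or cell number at 72 hours. Read a spare plate at dosing too, so you can calculate growth-rate-corrected GR50 values, because slow clones can look falsely resistant.
- Subtract background, normalise to each line's vehicle, and fit a four-parameter logistic curve for each experiment.
- Compare log IC50 values, paired by experiment, treating wells as technical replicates. Report each clone's geometric mean fold shift with its 95% confidence interval, curves and maximum effect.

If inhibition never reaches 50%, report the IC50 as above the top dose. A convincing shift recurs across clones and is absent with an unrelated drug. Confirm it by blotting substrate phosphorylation after one to two hours of treatment, which can also reveal resistance that off-target toxicity hides.

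If expected resistance is absent or reversed, check the mutant enzyme's substrate phosphorylation without drug. Cells with a weakened kinase may grow normally by relying on a backup that your compound also hits. To test this, plate a selective inhibitor of the suspected backup and a second target inhibitor that spares it. Extra sensitivity to only the first supports compensation.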